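What else could pass your identification test? In human liver, a rule that calls every CD14-bearing cell a monocyte also catches some highly active T cells. Removing the supposed monocytes therefore removes part of the T cell response.

In inflamed mouse skin, the accepted macrophage stains also mark cells that probably come from another lineage, so macrophages get credit for their work. Both rules merge populations that a second identifier would separate.

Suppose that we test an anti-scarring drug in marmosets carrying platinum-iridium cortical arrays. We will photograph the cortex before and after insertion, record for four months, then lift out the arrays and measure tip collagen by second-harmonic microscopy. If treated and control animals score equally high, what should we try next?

A single feature again defines the category, inviting unrelated material into the count.

| Role | Liver | Skin | Array |
|---|---|---|---|
| Test | CD14 | Macrophage stains | Collagen |
| Target | Monocytes | Macrophages | Scar |
| Also caught | T cells | Ly6G-positive cells | Normal pia |
| Second identifier | CD3 | Ly6G | Vessel paths |

Pia could raise both groups' scores and conceal a useful drug. It can detach and cover the tips when human arrays are removed, though in marmosets this remains a suspicion.

Check for it before raising the dose. Here the second identifier is anatomical, so another collagen stain won't serve. Trace vessels in tip-facing images of the uncleaned array, mirror them, and align them with the pre-insertion photograph. Original pia should fit better there than in shifted positions. In matched regions, large spikes in late recordings support displacement at removal, whereas poor recordings leave penetration uncertain. Compare the groups again without the pial tissue.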